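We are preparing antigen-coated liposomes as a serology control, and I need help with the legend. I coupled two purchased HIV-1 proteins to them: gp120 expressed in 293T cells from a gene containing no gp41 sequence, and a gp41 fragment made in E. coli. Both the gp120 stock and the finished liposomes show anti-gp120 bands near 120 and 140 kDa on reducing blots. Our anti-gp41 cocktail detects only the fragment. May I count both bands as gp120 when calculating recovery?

Yes, count both and label them as gp120 glycoforms.

This pattern deserves suspicion when the two subunits come from cleavage of a shared gp160 chain. Leftover precursor can then run around 140 kDa and escape a cocktail that readily stains free gp41. Such samples call for an antibody to the membrane-proximal external region, with deglycosylation and lectin blots as backup.

Your proteins were expressed separately, so no precursor ever existed. The upper band is also present in the gp120 stock, before any contact with the fragment, which excludes a coupling product as its origin. You can skip those extra blots.

Load known volumes of stock and washed liposomes on one gel, and image the anti-gp120 signal within its linear range. Subtract background and sum the two bands in each lane. Divide each sum by the volume loaded, correcting for dilution, then multiply by the total volume of liposomes obtained or stock used. Recovery is the liposome total divided by the input total. Your legend needs no statement about cleavage.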